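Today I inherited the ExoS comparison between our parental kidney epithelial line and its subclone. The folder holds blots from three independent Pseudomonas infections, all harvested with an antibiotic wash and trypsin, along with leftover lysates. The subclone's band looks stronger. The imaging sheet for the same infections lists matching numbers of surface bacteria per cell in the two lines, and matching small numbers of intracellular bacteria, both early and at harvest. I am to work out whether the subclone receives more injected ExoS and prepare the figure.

A number taken straight from the best-looking exposure could get the fold change wrong, because dark bands saturate and lanes rarely hold identical amounts. That is where my effort should go.

First, though, does the band mean what we think? It would mislead me if the subclone took up more bacteria, since their effector would escape trypsin and pass for injected protein. Equal binding alone would leave that open. But the imaging sheet covers these very infections, and the intracellular counts are small and alike at both times. There is no uptake difference to explain the band, so I can do the ordinary analysis without setting up more slides.

1. I'll inspect the raw images for saturation. If necessary, I'll rerun dilutions of the leftover lysates to get both lines within the linear range.

2. I'll confirm that the lanes represent equal cell numbers and that the loading control is comparable per cell in parent and subclone.

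3. I'll measure each ExoS band with the same box size, subtract local background, and divide by its loading control. The uninfected lanes should be blank at that position.

4. For each infection, I'll divide the subclone's corrected signal by the parent's from the same membrane. Surface counts match, so I need no adjustment for binding.

5. I'll average the logarithms of the three ratios, calculate a confidence interval, and convert back to a fold change. Repeat gels of one lysate won't count as extra replicates.

6. I'll show all three ratios beside a representative blot and give the existing bacterial counts in the legend.

If the increase is consistent and the interval excludes one, I'll write that the data support greater ExoS injection into the subclone for this strain and infection time. If the interval is too wide, I'll say that the difference is still uncertain.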